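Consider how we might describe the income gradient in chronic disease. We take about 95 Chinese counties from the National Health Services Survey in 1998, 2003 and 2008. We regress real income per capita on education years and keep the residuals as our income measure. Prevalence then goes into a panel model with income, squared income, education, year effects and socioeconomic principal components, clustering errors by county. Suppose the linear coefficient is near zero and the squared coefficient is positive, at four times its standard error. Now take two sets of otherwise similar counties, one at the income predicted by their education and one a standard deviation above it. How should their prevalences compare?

Let's start with what our income variable responds to. It is the gap between a county's income and the income its education predicts, so zero means being on that prediction. Our two sets sit at zero and at one standard deviation, which we'll call s. With everything else fixed, their predicted difference is the linear coefficient times s, plus the squared coefficient times s squared. The near-zero linear term tells us only that the curve is flat around zero.

Could the squared term be borrowing its significance from the linear one? Raw income and its square are often highly correlated, but our residuals are centred, which removes much of that correlation. Skew can leave some, yet collinearity widens standard errors without biasing the coefficients. If the true relationship were straight, we would expect a squared coefficient within about two standard errors of zero. We have four, and about 95 clusters is ordinarily enough to trust that calculation.

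What else could give the same signal? Survey prevalence responds to diagnosis and reporting as well as to illness, so richer counties may uncover more of their disease. That could contribute substantially to the upward arm, and it would matter if we claimed that income makes people ill. It would leave the comparison of recorded prevalence intact, however, and describing that is our aim.

So we should expect higher prevalence in the counties one standard deviation above their predicted income, by approximately the squared coefficient times s squared, or simply that coefficient if we standardised the residuals. We get the interval from both coefficients and their clustered covariance. The fitted curve is U-shaped, with its minimum near the income predicted by education, so counties one standard deviation below should show a similar excess. That minimum is relative to each county's education and doesn't identify a single best income.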